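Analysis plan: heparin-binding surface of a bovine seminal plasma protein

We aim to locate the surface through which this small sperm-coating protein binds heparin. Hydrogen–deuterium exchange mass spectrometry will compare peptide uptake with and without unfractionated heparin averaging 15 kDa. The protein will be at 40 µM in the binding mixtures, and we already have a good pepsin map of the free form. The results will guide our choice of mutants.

The primary condition will be five proteins per heparin chain, accompanied by 2:1 and heparin-free samples. We will not seek saturation, because a long chain gathers several proteins and may aggregate them. Even equimolar heparin can therefore protect the entire protein and ruin coverage.

Heparin in mg/mL equals protein (µM) × chain mass (kDa) / (1000 × ratio), giving 0.12 mg/mL at 5:1 and 0.30 mg/mL at 2:1. After confirming binding by size exclusion in the labeling buffer, we will label for 15 seconds, 30 seconds and 5 minutes, since localized protection may be visible only early.

Support for this ratio is limited and laboratories disagree, so a deuterated pilot will check coverage, isotope envelopes and uptake in each condition. We will adopt the lowest dose giving reproducible, localized protection with good coverage. Global protection or peptide loss will prompt a decrease, and no change will prompt a gradual increase.

Regions that appear at 5:1, strengthen at 2:1 and lie on positive patches will be mutated first. Unchanged regions will remain possible contacts, because binding may be incomplete.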